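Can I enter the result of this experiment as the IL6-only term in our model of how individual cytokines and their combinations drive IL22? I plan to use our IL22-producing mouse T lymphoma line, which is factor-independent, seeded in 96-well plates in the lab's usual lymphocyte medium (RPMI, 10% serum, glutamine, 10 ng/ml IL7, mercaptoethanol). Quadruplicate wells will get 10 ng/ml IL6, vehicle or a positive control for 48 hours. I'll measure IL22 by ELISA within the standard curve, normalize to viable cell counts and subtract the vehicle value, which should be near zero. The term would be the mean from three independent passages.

The usual lymphocyte medium contains 10 ng/ml IL7, so the wells labeled IL6 actually receive IL6 plus IL7, and the vehicle wells receive IL7 alone. That distinction matters in a model intended to separate individual cytokines from their combinations.

Subtracting vehicle removes whatever IL7 does by itself, but leaves both the effect of IL6 and any interaction between the two. A vehicle value near zero shows only that IL7 is insufficient to induce IL22. It does not show that IL7 has no influence on the response to IL6. IL6 signals largely through STAT3, while IL7 engages STAT5 and survival pathways, so enhancement or suppression is plausible in a T lineage cell. In the extreme case, neither cytokine would work alone, and the whole response would be wrongly assigned to IL6.

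Other sources of error are reasonably covered. Viable cell normalization addresses differences in growth, readings within the standard curve avoid saturation, and the positive control establishes that the cells can respond. Three passages establish repeatability, but all three would share the same IL7 background. Serum is also a shared background, though it is an ordinary condition of the model, whereas IL7 is a defined cytokine supplied at a full signaling dose. The experiment could thus look flawless and still distort every combination term calculated from it.

Factor independence does not remove this risk, because cells that grow without IL7 may still carry its receptor and respond to it. It does make the remedy easy, since the line should not need IL7 to survive. Omitting it costs less than establishing whether the interaction exists.

The result from the usual medium should not be entered as the IL6-only term. The cells should be washed and grown for a few passages without IL7 so that prior signaling subsides, and the same experiment then run with IL7-free medium in every well. The vehicle-subtracted mean from that version is the value to enter.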